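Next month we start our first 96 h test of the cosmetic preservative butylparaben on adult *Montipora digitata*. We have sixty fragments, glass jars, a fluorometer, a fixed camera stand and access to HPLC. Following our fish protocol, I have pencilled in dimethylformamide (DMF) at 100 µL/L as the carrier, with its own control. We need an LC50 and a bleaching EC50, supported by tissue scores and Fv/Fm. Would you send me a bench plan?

The carrier level borrowed from your fish protocol is enough to stress this coral. Even lower DMF doses can make it eject mesenterial filaments, its digestive threads, whereas your planned endpoints may register nothing at fifteen times your dose. Your solvent control could pass regardless, so work without solvent.

1. Add excess butylparaben to seawater in glass, and stir at test temperature for a minimum of 48 h.
2. Leave it standing for at least an hour. Collect the central 80% by glass pipette, leaving particles behind.
3. Dilute this stock, your maximum possible exposure, with seawater. Set the spacing with a pilot, since bleaching may begin far below lethal levels.
4. Assign six fragments per group, one per jar. Include seawater controls and a positive control of 38 µg/L nominal copper (80 µg/L CuCl₂), which should bleach without affecting survival or Fv/Fm.
5. Transfer fragments to new solutions at 48 h. Run fresh and used water through the HPLC, renewing more frequently if over 20% disappears.
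6. Compute recovery as 100 × measured/nominal, and use mean measured concentrations outside 80–120%.
7. Quantify bleaching as each fragment's greyscale brightness gain between standardized photographs. Scale it across the experiment as 100 × (value − minimum)/(maximum − minimum). This is not percentage pigment loss.
8. Check negative controls against the proposed criteria of no deaths, at most one fragment losing tissue, starting Fv/Fm of at least 0.45, and scaled bleaching no higher than 30%.
9. Draw conclusions from whichever is lower, the bleaching EC50 or the LC50.

If you cannot avoid DMF, target about 6 µL/L or less, identical across treatments, and run both seawater and solvent controls. Score filament ejection and deep polyp retraction by stereomicroscope. If either is commoner with solvent, cut the dose and flag possible confounding. This guidance rests on one clone in one laboratory, so even that low dose needs checking in your corals.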